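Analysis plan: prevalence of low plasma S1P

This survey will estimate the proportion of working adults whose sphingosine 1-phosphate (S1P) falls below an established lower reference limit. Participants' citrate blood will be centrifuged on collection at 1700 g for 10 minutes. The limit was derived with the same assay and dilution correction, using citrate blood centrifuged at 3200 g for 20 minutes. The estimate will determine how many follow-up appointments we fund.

Applying the limit unchanged could overcount low results. Despite removing platelets, the longer, harder reference spin can slightly elevate S1P, conceivably through erythrocyte compression. We will anticipate lower survey readings only after counts show platelet depletion under both procedures, because the same settings perform differently between laboratories. Retained platelets could reverse the bias.

As reports of the elevation are inconsistent, we will verify it by processing volunteers' fresh blood both ways. We will multiply the limit by exp(mean(ln(survey/reference))), check that the ratio holds at low concentrations, and recalculate prevalence across the factor's confidence interval.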